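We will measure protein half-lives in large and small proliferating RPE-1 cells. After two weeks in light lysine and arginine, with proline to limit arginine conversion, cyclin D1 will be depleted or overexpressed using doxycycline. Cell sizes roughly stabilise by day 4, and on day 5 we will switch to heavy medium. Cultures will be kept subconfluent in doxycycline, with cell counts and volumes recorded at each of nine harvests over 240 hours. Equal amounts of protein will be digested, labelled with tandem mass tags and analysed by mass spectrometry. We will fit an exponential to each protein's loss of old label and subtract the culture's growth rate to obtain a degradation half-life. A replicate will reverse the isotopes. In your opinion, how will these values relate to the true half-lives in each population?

Old label leaves a protein's pool through degradation and is diluted by new synthesis. With equal protein loaded and composition steady, its signal decays at the degradation rate plus the growth rate. Since size has stabilised, each culture's cell counts supply the appropriate correction, and the recorded volumes would reveal drift.

Degraded protein releases old lysine and arginine, which could be reincorporated and lengthen apparent half-lives. This would require a substantial old fraction in the precursor pool, but rapid exchange with a large excess of regularly replaced medium should keep it small. Label can also leave intact through secretion or trypsinisation, making secreted and some surface proteins appear shorter-lived, with little effect on the rest.

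At measurement, co-isolated peptides and residual label create a background. With roughly daily doubling, even a stable protein retains only about 3% of its old-label fraction at 120 hours, so the fit should allow a floor and rely mainly on earlier harvests.

The values should therefore approximate the true half-lives of most intracellular proteins in both populations, with no large size-dependent bias. Precision will be poorest for proteins that disappear before the first harvests or far outlive the doubling time. At a 24-hour doubling time, a 10% growth-rate error equals the entire degradation rate of a protein with a 240-hour half-life.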